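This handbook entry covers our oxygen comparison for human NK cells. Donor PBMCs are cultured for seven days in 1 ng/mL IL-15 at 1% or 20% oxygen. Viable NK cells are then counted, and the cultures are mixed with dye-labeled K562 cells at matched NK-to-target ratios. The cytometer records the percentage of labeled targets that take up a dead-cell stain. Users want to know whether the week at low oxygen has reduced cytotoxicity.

Keep the day 7 harvest and compare killing between the arms as usual. A week of culture misleads when the endpoint is CD107a or IFN-γ, because degranulation equalizes and dividing normoxic controls apparently lose cytokine output. Those readouts call for day 3. This assay records target death, which remains reduced after a week of hypoxia, so the schedule suits it.

1. Set the ratios from viable NK counts on the harvest day, because the cultures grow differently.
2. Incubate with targets for five hours at each culture's assigned oxygen level, so that hypoxic cells are not reoxygenated during the test.
3. Include targets alone at both oxygen levels, because spontaneous death must be subtracted separately for each.
4. Calculate specific killing as 100 × (test death − spontaneous death) / (100 − spontaneous death), with all values in percent. This adjusts for targets that would have died anyway.
5. Compare the arms within each donor, because baseline killing varies between people. Read lower killing at 1% as impaired cytotoxicity.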